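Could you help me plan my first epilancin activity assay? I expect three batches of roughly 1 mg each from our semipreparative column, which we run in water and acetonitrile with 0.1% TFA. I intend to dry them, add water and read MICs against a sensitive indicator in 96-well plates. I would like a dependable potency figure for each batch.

Add an HCl exchange first, because going straight from dried TFA fractions into water makes epilancin appear much less active. The benefit is established for 15X, and it's the best bet if yours is another epilancin. Dissolve each dried milligram in about 3 mL of 2 mM HCl, freeze it and lyophilize overnight. Repeat at least twice more, keeping all three batches in step. Finish in sterile water and measure each stock's concentration, since the original weights will no longer hold. Move your plates back five days and assay those stocks.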